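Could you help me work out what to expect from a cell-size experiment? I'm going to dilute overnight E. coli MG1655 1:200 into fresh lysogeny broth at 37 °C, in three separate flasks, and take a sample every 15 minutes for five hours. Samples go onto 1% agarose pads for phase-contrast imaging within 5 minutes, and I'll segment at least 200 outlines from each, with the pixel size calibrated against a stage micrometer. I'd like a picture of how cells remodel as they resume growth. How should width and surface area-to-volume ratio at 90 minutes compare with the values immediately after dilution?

You should see wider cells with a lower surface area-to-volume ratio at 90 minutes. Cells from an overnight LB culture are short and thin. In fresh broth, volume synthesis initially outpaces surface synthesis, so they widen as well as lengthen, usually reaching their largest size around one to two hours after dilution.

As rough estimates, width might rise from 0.8 to 1.1 µm and length from 2 to 4.5 µm. For a rod with hemispherical ends, that takes the ratio from about 5.8 to 4.0 per µm, a fall of around 30%. Most of the fall comes from widening, because the ratio for a long rod approaches four divided by its width.

Since you measure different cells each time, could the averages shift without individual cells changing shape? That would require a wide subpopulation to take over, or sampling to favour different shapes at different times. Your culture is clonal, most cells from an ordinary overnight resume growth promptly, and 90 minutes allows only a few doublings. That is too little for a rare, wide variant to dominate. Withdrawing small, well-mixed samples does not select by shape or alter the density left behind. Changes in the mix of cell-cycle stages can affect mean length, but width varies little over the division cycle. Five minutes on a pad is also short compared with the remodelling, and every sample gets the same handling.

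The straightforward expectation therefore holds, and it reflects real remodelling of growing cells. At 90 minutes, expect the whole width distribution to have moved upward by roughly 20–40% and the surface area-to-volume ratio to have fallen by roughly 20–35% in all three flasks. Both should then drift back towards their starting values as growth slows over the remaining hours.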